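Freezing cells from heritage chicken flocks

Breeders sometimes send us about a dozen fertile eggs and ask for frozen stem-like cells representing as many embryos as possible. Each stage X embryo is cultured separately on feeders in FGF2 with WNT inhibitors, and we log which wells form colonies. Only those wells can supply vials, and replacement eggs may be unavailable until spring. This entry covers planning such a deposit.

1. Plate inactivated STO mouse fibroblasts a day ahead. They support colonies from most embryos, whereas primary mouse embryonic fibroblasts can cost you about nine embryos in ten through differentiation.
2. Include both IWR-1 and XAV-939. Together they improve yield on STO but cannot compensate for primary feeders.
3. Hold FGF2 at 4 ng/mL, because high doses impair passaging.
4. Rehearse with expendable eggs, since evidence across breeds is lacking.
5. Freeze early and test a thaw, as cultures survive only several passages. Do not promise that these cells can restore a flock.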